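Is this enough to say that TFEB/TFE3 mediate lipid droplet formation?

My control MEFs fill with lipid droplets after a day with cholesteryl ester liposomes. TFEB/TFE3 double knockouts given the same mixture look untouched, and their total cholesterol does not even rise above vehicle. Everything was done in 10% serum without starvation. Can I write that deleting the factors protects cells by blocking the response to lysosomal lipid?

The flat cholesterol reading stands out, because it leaves you with no evidence that the knockouts received the lipid. These cells can take in less dextran and gain no measurable liposomal cholesterol even under fed conditions. Your protection could be missed delivery. Not every lab finds an uptake defect, so test yours with a brief pulse of dextran carrying a pH-insensitive dye.

Start by titrating liposomes in both lines, pushing the knockouts higher and sampling early as well as late. Wash, measure cholesterol per milligram of protein, and subtract vehicle to get load. Use labeled lipid to verify arrival in lysosomes.

Then pick doses giving equal loads over the same incubation, provided the vehicle is tolerated. Recount droplets, remeasure load, and fit droplets = genotype + load + genotype × load where loads overlap. Separate curves would support your claim, particularly if the factors enter control nuclei and induce their targets. A single curve favors delivery. If the knockouts never load, say that the downstream role is unresolved.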